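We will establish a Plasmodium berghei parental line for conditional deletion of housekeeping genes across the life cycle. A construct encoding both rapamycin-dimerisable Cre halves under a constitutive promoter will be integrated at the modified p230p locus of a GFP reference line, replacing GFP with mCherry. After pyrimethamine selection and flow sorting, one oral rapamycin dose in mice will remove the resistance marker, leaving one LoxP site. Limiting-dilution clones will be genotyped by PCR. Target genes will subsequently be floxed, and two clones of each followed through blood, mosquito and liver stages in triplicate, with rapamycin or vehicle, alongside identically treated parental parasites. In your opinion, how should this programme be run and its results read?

The programme is sound and can run essentially as proposed. Choose an mCherry-positive, GFP-negative clone with PCR-confirmed integration and marker loss, and confirm that it transmits normally before floxing targets. Marker removal both demonstrates DiCre activity and frees pyrimethamine selection for reuse.

The leftover LoxP site could in principle recombine with a site at the target. However, recombination between chromosomes is far less efficient than excision between sites a few kilobases apart, so rare rearrangements should not alter a population phenotype. For a target on the same chromosome as p230p, an incompatible variant such as LoxN avoids the question.

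Give rapamycin shortly before each stage of interest in separate cohorts, since an early lethal deletion would hide later functions. Measure excision at that stage and allow time for existing protein to decay.

A defect seen in both rapamycin-treated clones, but absent from vehicle controls and treated parental parasites, can be assigned to loss of the gene. Normal development indicates dispensability only where the surviving parasites have lost the gene and its protein.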